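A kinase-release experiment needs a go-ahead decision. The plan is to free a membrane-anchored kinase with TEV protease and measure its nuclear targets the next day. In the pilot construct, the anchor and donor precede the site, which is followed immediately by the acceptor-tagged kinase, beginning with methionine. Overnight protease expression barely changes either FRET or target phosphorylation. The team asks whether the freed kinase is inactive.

Restore glycine immediately after the cut and add a charged spacer of about ten residues before the acceptor. The kinase was probably barely released. An adjacent folded domain can slow cleavage in cells, and methionine, though acceptable in vitro, can then almost eliminate it. Estimate release as 1 − E(with protease)/E(without protease), where E is corrected FRET efficiency. This repair has limited testing across constructs, so confirm nearly complete release at a modest protease dose, without acceptor loss, before judging kinase activity.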